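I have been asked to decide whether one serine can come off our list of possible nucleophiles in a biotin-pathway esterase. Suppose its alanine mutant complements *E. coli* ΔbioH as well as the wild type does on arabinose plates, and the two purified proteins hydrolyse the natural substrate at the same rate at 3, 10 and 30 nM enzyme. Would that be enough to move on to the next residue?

What would make me hesitate is a verdict resting on induced growth alone. BioV stripped of its catalytic serine still rescues ΔbioH under arabinose, since a large amount of a feeble enzyme can do the job. That mutant even cleaves substrate in a tube once it exceeds about 300 nM. If I had only the plates, or an assay loaded with enzyme, I would want to see growth without inducer before dismissing anything.

But the comparison here reaches down to 3 nM, and the mutant keeps pace with the wild type throughout. A protein that depended on abundance to get by would fall far behind at those concentrations. This one is fully active with no excess to help it, so the plate and the biochemistry agree for the straightforward reason that the substitution leaves catalysis intact.

I therefore have no need for another round of streaking. I will record the complementation alongside the low-nanomolar rates, rule this serine out as the nucleophile, and start on the next one.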